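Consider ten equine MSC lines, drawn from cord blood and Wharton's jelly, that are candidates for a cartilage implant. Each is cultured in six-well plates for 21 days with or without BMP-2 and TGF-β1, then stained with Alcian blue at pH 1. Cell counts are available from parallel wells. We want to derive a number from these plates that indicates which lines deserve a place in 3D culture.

Dye can sit in two places. With N cells each holding an average amount c, and an amount M bound to deposited matrix, the total is

T = Nc + M.

Cartilage requires M. Yet a line with large c and almost no M can match a good line's total.

Dividing by cell number gives c + M/N, which still contains c. Subtracting the uninduced control gives Δ(Nc) + ΔM, which retains any cellular staining brought on by induction. Neither operation isolates matrix, so we must separate the terms by position, before extraction mixes them.

Image coded wells at 10× and 20×, using phase contrast to outline cells and brightfield to locate dye. Blue confined to cell bodies belongs to Nc. Blue between and beyond them belongs to M. Clumps cannot be assigned unless their edges reveal matrix. With f as the fraction of fields showing blue matrix, calculate

S = f(induced) − f(control).

Retain lines with reproducibly positive S. This unvalidated score may not rank lines within one tissue, so check safranin O and type II collagen after 28 days in 3D.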